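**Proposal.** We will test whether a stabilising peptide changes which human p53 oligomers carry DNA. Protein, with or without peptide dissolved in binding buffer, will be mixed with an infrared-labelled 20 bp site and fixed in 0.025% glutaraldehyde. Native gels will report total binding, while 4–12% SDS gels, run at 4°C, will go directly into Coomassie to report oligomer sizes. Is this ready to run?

**Review.** Solvent effects would be most reviewers' first objection, but the peptide comes in binding buffer.

My concern is that a label goes unread after a disruptive step, apparently on the assumption that it is gone. Breaking up a structure need not separate the components being detected. Vesicles treated with Tween-20 still register, sometimes more strongly, in assays requiring two surface proteins together, probably because fragments keep both.

Your pair is protein and probe. Reading them on separate gels leaves you unable to assign DNA to any particular oligomer, and extra empty assemblies could be mistaken for extra bound ones.

Although glutaraldehyde reacts poorly with duplex DNA, a short probe accompanies mildly fixed p53 through cold SDS gels, appearing at the tetramer and above. How it stays is unknown. Please fix for 20 minutes, leave samples unheated, and scan the SDS gel for dye before staining. Add protein-only and binding-defective controls, which should show no dye. Then overlay the images and compare dye with protein band by band, with and without peptide.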